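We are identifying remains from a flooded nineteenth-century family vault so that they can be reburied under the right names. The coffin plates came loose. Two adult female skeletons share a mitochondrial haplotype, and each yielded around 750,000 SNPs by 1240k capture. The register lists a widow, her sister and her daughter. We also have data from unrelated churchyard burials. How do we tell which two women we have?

Most people would accept lcMLkin's classification, but it can place mother and daughter among siblings even with this many SNPs. Before naming a first-degree pair, examine their chromosomes.

Plot windowed pseudo-haploid mismatch, divided by the unrelated churchyard average. A flat 0.75 indicates mother and daughter, while long stretches at 0.5, 0.75 and 1 indicate sisters. Then run ancIBD after separate GLIMPSE imputation. Segments exceeding 12 cM should cover almost all the autosomes for mother and daughter, versus roughly three quarters for sisters. Accept a relationship only when both checks support it.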